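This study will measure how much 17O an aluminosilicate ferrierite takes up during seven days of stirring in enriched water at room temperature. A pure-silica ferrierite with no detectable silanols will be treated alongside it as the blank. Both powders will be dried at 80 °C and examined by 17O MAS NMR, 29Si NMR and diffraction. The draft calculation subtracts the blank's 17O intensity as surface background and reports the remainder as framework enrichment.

Subtracting this blank would understate enrichment by discarding real framework signal. Water enters hydrophobic, apparently silanol-free zeolites in small amounts and exchanges oxygen internally, often with little change in diffraction or 29Si spectra. Pure-silica ferrierite may replace roughly a tenth in a week, although preparations may differ. We will therefore quantify both dried solids against a known standard using mass-normalised, short-flip-angle intensities. Each exchanged fraction will be reported as (final − initial solid enrichment)/(water enrichment − initial solid enrichment). Triple-quantum MAS will confirm framework incorporation, and untreated powder will supply the baseline.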